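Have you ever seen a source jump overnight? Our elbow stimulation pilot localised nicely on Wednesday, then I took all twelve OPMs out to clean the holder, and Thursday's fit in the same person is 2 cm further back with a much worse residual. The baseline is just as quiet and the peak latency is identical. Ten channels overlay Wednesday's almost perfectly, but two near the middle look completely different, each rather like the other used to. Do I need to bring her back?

You probably don't need her back. Those two sensors almost certainly went into each other's slots, or their cables were swapped, so the fit is using the right signals at the wrong positions. Ten matching channels and an unchanged latency say that the source and holder stayed put.

Before moving anything, check their serial numbers and cables against Wednesday's slot map. Then, in a copy of Thursday's raw data, exchange the two channels' positions and orientations, keeping each sensor's own calibration. Rerun from the start, since any geometry-based cleaning will also have used the wrong map. The source should return to within a few millimetres of Wednesday's, with a similar residual.

If one trace now matches but is upside down, that sensor probably went in rotated by 180 degrees, so confirm this and flip its orientation. If either still looks wrong, check for a quarter turn or incomplete seating. Failing that, fit both days using only the ten good channels. I'd only record again if you can't reconstruct the layout and those ten give an unstable fit.

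Label the sensors and slots, and photograph the holder before its next clean.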